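Dear colleague,

A haematologist would naturally assume that gently isolated neutrophils will still register as neutrophils. But even mild handling makes them shed the enzyme that some analysers recognise, and part of the population gets assigned elsewhere. A stained slide shows that they are still there.

Similarly, someone killing cells in a fly wing disc might expect the dying ones to show the strongest stress reporter. After prolonged killing and recovery they show little, probably because death depletes it. In each case, what happens to the cell also happens to the evidence. Now to your proposal.

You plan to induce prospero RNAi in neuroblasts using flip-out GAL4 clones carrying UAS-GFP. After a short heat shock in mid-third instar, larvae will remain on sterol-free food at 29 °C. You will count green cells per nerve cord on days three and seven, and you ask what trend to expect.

Your census depends on cells sustaining a signal as their activity changes, and any that cannot will be entered as losses. With GFP in place of the enzyme or stress reporter, I suspect that your curve will fall even if the cells remain.

My grounds are that late-induced prospero mutant MARCM neuroblasts become quiescent-like within a week on this food, and many lose GFP yet retain Miranda, mimicking regression. Your RNAi clones may differ, particularly as the knockdown also needs GAL4, so please check. Add Miranda staining on both days, locate clusters of excess neuroblasts without viewing GFP, and count them in full. Then divide the green members by the total. If that fraction declines, draw your curve from the Miranda counts.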